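A researcher watching spinally injured mice would naturally assume that those with the shortest strides are weakest. Yet they can be the better swimmers. Their greater sensitivity to pain probably makes them walk cautiously, and swimming takes the load off their paws.

A microscopist may equally trust the heights traced by a hovering pipette. However, it rides lower over strongly charged ground, exaggerating the thickness of weakly charged patches. Both measurements absorb a second property that differs between the things compared.

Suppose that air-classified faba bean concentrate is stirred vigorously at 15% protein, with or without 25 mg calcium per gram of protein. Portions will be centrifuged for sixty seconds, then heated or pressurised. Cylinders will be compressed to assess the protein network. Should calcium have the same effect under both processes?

A test that deforms a specimen severely measures its imperfections too, and treatments that leave more imperfections will look intrinsically weaker. Trapped air here corresponds to pain or charge. Calcium can give the suspension enough solidity to keep bubbles through centrifugation, after which heat enlarges them and pressure shrinks them.

Expect calcium to harden the pressurised gels and soften the heated ones. The softening probably owes much to voids, so it would be premature to say that calcium damages the heated network.

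The counterpart of swimming is a gentler test, although it reduces the influence of voids without abolishing it. Measure storage modulus at 1 rad/s within the linear range, and photograph a cut surface from every treatment. Modulus and hardness rising together support reinforcement. If the heated calcium gel loses hardness but keeps its modulus and shows larger holes, report probable defects.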